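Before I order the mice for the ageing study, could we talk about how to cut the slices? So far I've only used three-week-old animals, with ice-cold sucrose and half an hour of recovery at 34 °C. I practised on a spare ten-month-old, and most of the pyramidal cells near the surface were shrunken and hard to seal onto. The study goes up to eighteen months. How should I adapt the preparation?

I would switch to transcardial perfusion and NMDG protective recovery, and use that for every age in the study. Shrunken surface cells are typical when a juvenile protocol is used on adult tissue.

- Prepare NMDG solution containing, in mM, 92 NMDG, 2.5 KCl, 1.25 NaH2PO4, 30 NaHCO3, 20 HEPES, 25 glucose, 2 thiourea, 5 sodium ascorbate, 3 sodium pyruvate, 0.5 CaCl2 and 10 MgSO4. Titrate to pH 7.3 to 7.4 with HCl and bubble before adding the divalents. Aim for 300 to 310 mOsm, and make it fresh.
- Under deep anaesthesia, perfuse with about 25 mL of the chilled, carbogenated solution, having checked that your animal protocol covers this. Remove the brain within about a minute, allowing for the tougher skull.
- Cut at 300 µm with a new blade, minimal vertical vibration and a slow advance, around 0.05 to 0.1 mm/s.
- Recover in NMDG solution at 32 to 34 °C for 10 to 12 minutes. Time this carefully, since too long without sodium compromises function.
- Hold for at least an hour at room temperature in the same recipe with 92 mM NaCl replacing NMDG and 2 mM each of calcium and magnesium. Record in normal ACSF, targeting cells at least 50 µm deep.

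If the oldest slices remain poor, try gradually reintroducing sodium during warm recovery, following the age-specific schedules in Ting and colleagues' 2018 JoVE protocol. Perfusing with your sucrose solution or a choline solution is a reasonable alternative, and sucrose is worth comparing if you plan field LTP, since the cutting method can affect plasticity.

Order a few extra animals, including two or three at eighteen months, to settle the method before collecting data, and allow for losses with age. Use young adults of three to six months as controls, since three-week-olds are still developing. Interleave the ages and log patching success per animal, so that you can spot poorer slice survival masquerading as ageing.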